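The fluorescent gelatin assay measures how much matrix cancer cells digest, using the dark patches left in a coating. Some altered cells also tear the coating, probably by pulling harder, and the tears inflate apparent digestion. More generally, the thing under study can physically rearrange the layer used to study it.

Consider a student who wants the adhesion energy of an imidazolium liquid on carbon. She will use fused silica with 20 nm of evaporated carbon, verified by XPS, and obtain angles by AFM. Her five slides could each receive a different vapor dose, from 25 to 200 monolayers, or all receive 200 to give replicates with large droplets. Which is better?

Both designs bring a supported film into contact with something able to disturb it. When the film's grip is weak, later readings partly describe its support. The carbon corresponds to the gelatin and the liquid to the cells, although it acts by wetting. Any exposed silica would shift her result towards the silica value, and five matching slides could conceal the error.

She should choose the series. Ionic liquids can lift evaporated carbon despite complete initial coverage: on indium tin oxide it opens by about 200 monolayers, or 100 with a short-chain triflate. The limit on silica must be found afresh. She should deposit 25, 50, 100, 150 and 200 monolayers, examine the spaces between droplets for retracted film and 20 nm steps, and calculate adhesion only below the dose where these appear.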